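Can a cell's contents tell us how they got that way? Bacteria counted inside macrophages seem to have been destroyed efficiently if they often leave alive, because antibiotic in the surrounding medium kills them before anyone counts them.

Conversely, fly cells given Latrunculin A seem to swallow fluorescent dextran normally over long incubations. Entry is reduced, but slower release makes up the difference. Each time, an unmeasured exit distorts the answer.

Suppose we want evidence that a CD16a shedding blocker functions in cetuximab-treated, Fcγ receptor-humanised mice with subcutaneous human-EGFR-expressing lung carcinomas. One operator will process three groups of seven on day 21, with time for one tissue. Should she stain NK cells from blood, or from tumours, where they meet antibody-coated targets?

Both options infer one process from a net balance, so both depend on the remaining processes holding steady. Shedding takes the place of bacterial killing or dextran entry, while receptor synthesis and internalisation go unmeasured. In these tumours, successful combination treatment can leave less CD16a on NK cells and macrophages, probably through those other processes. She could reject an effective agent.

She should take blood. Cetuximab is known to strip CD16a from circulating NK cells in this model, and the blocker stops that decline. Her groups should be isotype, cetuximab and combination, stained cold with a clone that binds regardless of blocker. Plotting the CD16a-positive share of NK cells per mouse, she must find the decline before claiming its prevention.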